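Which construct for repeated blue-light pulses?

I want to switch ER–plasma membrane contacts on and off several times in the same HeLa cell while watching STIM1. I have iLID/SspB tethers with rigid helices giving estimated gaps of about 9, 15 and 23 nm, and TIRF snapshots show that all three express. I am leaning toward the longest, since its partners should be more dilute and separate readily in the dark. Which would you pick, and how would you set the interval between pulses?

**Best answer**

Use the shortest tether that still admits STIM1, and set the interval from its measured recovery. Your longest will probably be the hardest to reset. Extending a rigid spacer speeds assembly, turns puncta into large islands without much changing their number, slows disassembly and leaves more contact behind. Your dilution argument thus ranks them backwards. Extra reach may engage more tethers across a wider footprint, although that explanation is unproven.

Start by checking your gap estimates. Each should include the dimerizer and about 0.15 nm for every helical residue on both membranes. Then test access with STIM1 itself, which is largely shut out of narrow gaps but enters wide ones readily. MAPPER labels all these spacings, so it cannot settle the question. If only the longest works, accept fewer cycles.

Compare equally expressing cells under identical illumination. High expression imitates a long spacer by enlarging contacts, and brighter light accelerates both formation and recovery.

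Make masks from the plasma membrane half, because ER structures resemble puncta. Use top-hat filtering followed by Otsu thresholding, and discard pre-existing intracellular spots. Extract area fraction, mean size and density. Raw TIRF brightness is misleading here because it also varies with gap width.

Fit the rising area fraction to A(t) = A₀ + ΔA(1 − exp(−k_on·t)), with A₀ as baseline. Fit the dark phase to A(t) = P + (A_peak − P)exp(−k_off·t), letting the plateau P float. Each half-time is ln2/k, and the fraction left over is (P − A₀)/(A_peak − A₀).

Follow recovery at wavelengths that do not activate iLID. Even the shortest tether needs several minutes to fall halfway, far longer than the photoswitch takes to relax. Measure how much longer yours need, record on to test the plateau, and pulse again only after baseline returns. A leftover signal shows incomplete recovery within that recording only.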